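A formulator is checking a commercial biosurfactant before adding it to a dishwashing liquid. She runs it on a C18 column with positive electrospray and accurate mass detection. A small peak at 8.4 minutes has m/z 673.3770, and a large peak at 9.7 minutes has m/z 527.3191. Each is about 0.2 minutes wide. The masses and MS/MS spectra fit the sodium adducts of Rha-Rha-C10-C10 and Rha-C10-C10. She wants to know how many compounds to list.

Start from the order of events. The column separates molecules before the source ionizes them, so anything made in the source inherits the retention time of the molecule it came from. Electrospray can remove a rhamnose and can apparently add one, which makes a weak di-rhamnolipid signal suspect when it exactly coelutes with its mono-rhamnolipid.

Here the heavier ion has its own peak 1.3 minutes earlier, the expected order on C18. The two compounds therefore existed before ionization. She should list both as usual, calling them putative until standards or NMR confirm their identities.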